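A microbiologist would naturally assume that deleting an enzyme that supplies a surface sugar protects bacteria from colicin N, a protein that needs that sugar to attack. Yet the mutant leaks potassium almost normally, possibly because a little sugar remains. Deleting the enzyme that attaches the sugar does stop the leak.

A biochemist might equally assume that putting negative charges into the oily groove of the carrier TRC40 ends all binding there. Some cargo proteins stay bound, perhaps attracted by those charges, and risk being assigned to another site. Both workers have taken an intended loss for a complete one.

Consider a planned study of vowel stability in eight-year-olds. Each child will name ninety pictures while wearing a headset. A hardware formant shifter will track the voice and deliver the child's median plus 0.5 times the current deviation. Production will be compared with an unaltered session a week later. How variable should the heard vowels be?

The arithmetic says half as variable, but the formula, like the mutation, describes an intervention and not its outcome. If more variation survives, a weak behavioural effect could be mistaken for children's indifference to feedback.

The biological cases supply only that warning. More direct, though limited, evidence comes from the software shifter Audapter, which magnifies faithfully but leaves about half the measured deviation even at gain 0. Errors in estimation and filtering probably dominate such small differences. We should therefore suspect that 0.5 will attenuate too little on this device too.

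To find out, pilot gains 0 and 1, recording microphone and headset output. Track both independently offline over 40–60% of each vowel. For each child, divide mean heard distance from the median by mean produced distance. Gain 1 should give about 1. To halve deviation, start near gain 0 and raise it only if the ratio falls clearly below 0.5.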